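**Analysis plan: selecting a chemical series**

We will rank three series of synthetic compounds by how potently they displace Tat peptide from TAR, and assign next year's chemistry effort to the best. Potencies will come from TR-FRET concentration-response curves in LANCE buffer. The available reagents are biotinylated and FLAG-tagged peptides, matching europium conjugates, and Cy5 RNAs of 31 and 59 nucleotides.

Each data point arises when europium transfers energy to nearby Cy5, raising the 665/615 nm ratio whatever holds the dyes together. Biotin-streptavidin detection and full-length TAR both give strong signal without the binding bulge. The very bright biotin-peptide format also responds poorly to inhibition, so it could make a good series look inactive.

We will therefore use FLAG-peptide, europium anti-FLAG and the stabilized 31-nucleotide hairpin, accepting roughly five to ten times background.

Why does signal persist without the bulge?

The cause has not been established. Streptavidin might cluster or reshape its biotinylated partner, while longer RNA might bind nonspecifically or bring the dyes closer. Our choice depends on none of these explanations.

Before fitting curves, we will verify that identically labeled binding-site mutants of each partner bring the ratio well toward the no-peptide value, allowing some residue from bulge-deleted RNA. Excess unlabeled wild type must compete, and unlabeled mutants must not. Z′ will use competitor-treated wells.

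We will rank the series only after these checks pass, and commit chemistry effort after confirmation by gel shift and by cell assays with Tat-independent and viability controls.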